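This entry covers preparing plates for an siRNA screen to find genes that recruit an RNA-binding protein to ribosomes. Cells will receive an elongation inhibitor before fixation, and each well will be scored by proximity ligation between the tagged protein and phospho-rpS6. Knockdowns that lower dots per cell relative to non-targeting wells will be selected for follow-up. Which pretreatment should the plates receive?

1. Pilot drug-free and tag-only wells to establish signal and background.
2. If stabilization is needed, use 100 µg/ml cycloheximide for 15 minutes. Emetine, or 200 µg/ml cycloheximide for an hour, can depress the baseline and conceal hits.

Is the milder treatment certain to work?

No. It preserves signal for one protein in HeLa cells, so test yours.

3. Before calling lost dots release, check both targets and a sucrose gradient, because detection could fall instead.
4. Screen with mild cycloheximide if it matches drug-free counts. Otherwise, screen without inhibitor.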